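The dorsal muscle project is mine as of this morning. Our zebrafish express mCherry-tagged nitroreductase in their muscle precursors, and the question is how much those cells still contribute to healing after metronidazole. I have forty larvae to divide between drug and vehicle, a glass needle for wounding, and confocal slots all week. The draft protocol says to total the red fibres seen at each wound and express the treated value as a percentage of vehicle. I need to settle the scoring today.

What could make a fibre red? It could have fused with a precursor earlier, or with a survivor after injury. But I will also be tearing fibres open beside dying cells full of mCherry. Those fibres can light up briefly, probably by absorbing the released protein, with no fusion involved. Totalling them would make the ablation look less effective than it was. My vehicle fish won't warn me, as they lack the dying cells.

So I need fibre histories. I'll image wounded and unwounded myotomes in both groups at fixed settings: after treatment but before the needle, three hours after it, then daily for three days.

Anything red at baseline goes in one excluded column. Anything that flares within hours at treated wounds and fades goes in another, headed "probable uptake", since the mechanism is unproven. Only lasting label arriving around days one to two enters my percentage, and vehicle fish will fix that window.

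For doubtful cases, I'll film every ten minutes and look for a mononucleate cell merging as colour spreads. Survival gets its own count of intact precursors, without phagocytes, checked against an independent reporter.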